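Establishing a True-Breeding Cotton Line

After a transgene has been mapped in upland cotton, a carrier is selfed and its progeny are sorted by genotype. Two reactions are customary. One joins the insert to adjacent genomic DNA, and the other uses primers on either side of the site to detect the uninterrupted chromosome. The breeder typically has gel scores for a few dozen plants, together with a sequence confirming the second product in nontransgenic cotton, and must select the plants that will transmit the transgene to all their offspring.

Discarding every two-band plant as hemizygous risks discarding all the homozygotes. Cotton is allotetraploid, and primers that appear specific while their preferred template is available may amplify its homeolog when both target alleles carry a long insert. The substitute band can be identical in size.

The decisive evidence is therefore the sequence of the flanking product from the two-band plants. Align the A and D subgenomes beforehand so that the amplicon contains diagnostic positions, and then interpret the reads as follows.

A read matching the other subgenome identifies a likely homozygote. Choose new primers whose 3' ends discriminate more strongly, farther out if necessary. The candidate should become band-negative while its hemizygous siblings remain positive. It then serves as the negative control, making routine sequencing unnecessary.

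A read matching the target supports hemizygosity. However, the probability that n carriers include no homozygote is (2/3)^n under disomic inheritance, or about 4% for eight. When a large family yields only target reads, suspect an abnormal insertion, attempt both junctions, and advance another event. Lethal structural changes are a plausible explanation, but these tests do not prove them.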